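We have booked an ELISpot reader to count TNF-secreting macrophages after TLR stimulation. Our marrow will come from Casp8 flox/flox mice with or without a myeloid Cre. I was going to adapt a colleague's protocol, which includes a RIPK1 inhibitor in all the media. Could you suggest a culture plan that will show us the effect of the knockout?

Start with 100 ng/mL M-CSF and move the inhibitor to a separate set of wells. Marrow like yours can produce caspase-8-deficient macrophages without necroptosis rescue, and blocking RIPK1 suppresses some TNF responses, so you could lose the very difference you are counting. Labs get differing results with these cultures, so spend a week checking yours. On day 7, count viable cells, confirm deletion by PCR and immunoblot, and assay LDH before and after stimulation. If recovery and deletion are good with little death, base your spot comparison on the inhibitor-free wells.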